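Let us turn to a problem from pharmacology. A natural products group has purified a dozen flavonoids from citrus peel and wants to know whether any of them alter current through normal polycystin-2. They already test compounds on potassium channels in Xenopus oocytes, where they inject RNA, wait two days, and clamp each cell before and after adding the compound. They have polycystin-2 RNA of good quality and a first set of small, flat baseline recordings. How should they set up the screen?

A baseline recording is the sum of the oocyte's own currents, leak, and whatever introduced channels are working at the surface that day. For wild-type polycystin-2, that last contribution appears late. With about 90 ng of mRNA, you can see nothing on days 3–5 and still have a measurable current on day 7. Slow accumulation at the surface may be the reason, though that is unproven. On day 2, our chemists would be testing their compounds on background.

You might suggest the gain-of-function mutant F604P. But a screen asks how a channel responds to something, and this mutant can respond backwards. Polycystin-1 can increase wild-type current while decreasing the mutant's inward current, so we cannot assume that the two would agree about a flavonoid.

Here is the procedure. First, inject 50 nL of wild-type mRNA at 1.8 µg/µL, and inject sister cells with water. Second, keep them for a full week, with spares to cover losses. The customary ND96 with antibiotic at 16–18 °C is a reasonable start. Third, record in buffered 100 mM NaCl, leaving out calcium because it shrinks the current in both directions. Hold at −50 mV, deliver 400 ms pulses every 20 mV from −100 to +100 mV, and read the end of each pulse.

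Fourth, establish whose current it is. An equal amount of mRNA for the pore mutant D643K should suppress it, while D643K alone should resemble water. Fifth, apply each compound and its solvent to both expressing and control cells. The fraction remaining is the background-subtracted current with compound divided by the background-subtracted current with solvent.

Only one laboratory's conditions underlie this recipe, and they included continuous shaking. Begin by checking doses from 30 to 120 ng on days 5 and 7. Remember, too, that any hit still needs testing in the channel's native membranes.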